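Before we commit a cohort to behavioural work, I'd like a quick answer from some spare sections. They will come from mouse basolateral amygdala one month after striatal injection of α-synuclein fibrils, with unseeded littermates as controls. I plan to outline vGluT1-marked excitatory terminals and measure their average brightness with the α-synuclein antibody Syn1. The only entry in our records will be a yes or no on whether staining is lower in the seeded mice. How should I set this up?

Each brightness value comes from antibody bound inside an outlined terminal, and averaging those values involves no decision about which terminals count as positive. The antibodies part company when that decision is made. In mouse basolateral amygdala one month after striatal seeding, Syn1 scores about a quarter of vGluT1 terminals positive, while another antibody, Syn9027, scores about three quarters.

You are asking only whether average staining falls. In this model it falls by roughly a third with both antibodies, so your answer holds whatever turns out to explain their different counts.

Stain seeded and control sections together for vGluT1 and Syn1, with your usual negative control, and image them at identical settings. Outline 20 terminals per image using vGluT1 alone. Measure Syn1 intensity, subtract background, and average within each mouse. Compare the groups using those animal means. A positive value of 100 × (1 − seeded mean / control mean) indicates a fall, which you should judge against the variation between mice.

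Go ahead with Syn1 alone and record your yes or no.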